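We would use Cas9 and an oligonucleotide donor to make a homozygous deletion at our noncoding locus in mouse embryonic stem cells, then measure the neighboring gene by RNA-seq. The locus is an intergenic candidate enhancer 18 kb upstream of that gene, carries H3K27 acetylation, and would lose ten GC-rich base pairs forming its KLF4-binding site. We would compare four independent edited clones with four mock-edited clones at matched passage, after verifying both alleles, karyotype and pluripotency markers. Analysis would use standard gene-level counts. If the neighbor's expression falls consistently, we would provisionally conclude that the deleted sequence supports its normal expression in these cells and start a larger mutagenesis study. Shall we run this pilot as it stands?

Let's start with what Cas9 might leave behind. Repair can produce a large deletion that removes a primer site, making a clone look homozygous when it isn't, and you're verifying both alleles for that reason. Karyotype and pluripotency checks cover the main ways a stem cell clone drifts, while the mocks share the handling and passage history. An off-target edit could recur with the same guide, but it would have to appear across four independent clones and happen to lower this particular neighbor. That's too remote to hold up a pilot.

Then I wonder whether ordinary gene-level counting still means what it should after this edit. It works when the transcript has the same length and mappability in both groups, which can fail if you cut into an exon or disturb splicing. But these ten bases are intergenic and 18 kb upstream, so the counted sequence is unchanged. Their GC content doesn't bias the neighbor's reads either, since they aren't in its transcript.

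Is ten base pairs enough to do anything? It removes the KLF4 site, and KLF4 is expressed in pluripotent mouse stem cells. KLF2 and KLF5 can cover for loss of the protein, but they recognize much the same sequence, so they'd lose this site too. Other sites or another enhancer could buffer the effect, and four clones per group could miss a small change. That would make a negative result inconclusive, but you're acting on a consistent fall.

What else could such a fall mean? The deletion joins two flanks, so it might create a new motif, alter spacing or remove an overlapping site for another factor. Ten bases is about one helical turn, so the flanking sites would roughly keep their orientation, though the other possibilities remain. They would matter if you were claiming that KLF4 binding is the mechanism. You're only saying, provisionally, that the sequence supports normal expression, and the larger mutagenesis study is where those explanations get separated. The same goes for whether the effect on the neighbor is direct, which your conclusion doesn't require.

So a consistent fall would justify the next step you have in mind. Yes, run the pilot as it stands.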